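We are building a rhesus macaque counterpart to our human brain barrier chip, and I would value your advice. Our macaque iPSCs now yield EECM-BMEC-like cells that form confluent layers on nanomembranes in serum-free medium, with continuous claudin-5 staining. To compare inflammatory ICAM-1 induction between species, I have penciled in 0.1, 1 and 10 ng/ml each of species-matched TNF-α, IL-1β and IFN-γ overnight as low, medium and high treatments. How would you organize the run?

Your low treatment is already 100 pg/ml, enough to cause cell loss in human cultures of this type. All three groups could therefore end up comparing survivors. For human cells, think of roughly 10 pg/ml each as activating and 25 as barrier-breaking. Even that is known from just one line, and I cannot assume that macaque cells match it.

Give both species 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine, apically, for an identical period of 16 to 20 hours. Go higher only if a culture remains intact and unresponsive.

Next morning, look over the full area of every membrane under phase contrast before you fix anything. Write down which have gaps, whether these are wider than a cell, and which chips are beyond use. Follow with an hour of lucifer yellow passage, corrected for coated chips without cells, to catch invisible leaks.

Only then stain ICAM-1 and nuclei, expressing each against that species' same-day control. Compare induction at doses where both species retain their cells.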